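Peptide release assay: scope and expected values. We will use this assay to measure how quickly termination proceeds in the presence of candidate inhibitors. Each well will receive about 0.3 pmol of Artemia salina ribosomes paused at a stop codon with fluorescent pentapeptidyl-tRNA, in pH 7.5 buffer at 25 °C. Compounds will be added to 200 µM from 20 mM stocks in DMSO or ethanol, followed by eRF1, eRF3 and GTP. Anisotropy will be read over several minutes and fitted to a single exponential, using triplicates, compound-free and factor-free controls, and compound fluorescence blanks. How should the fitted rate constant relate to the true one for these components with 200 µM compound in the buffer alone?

We can follow the labelled peptide from ribosome to fitted curve. It starts on P-site tRNA, tumbling slowly with high anisotropy. The factors trigger cleavage, it leaves the ribosome, and anisotropy falls.

Before that, it meets the solvent. Going from 20 mM to 200 µM gives us 1% DMSO or ethanol. Could that disturb the ribosomes or factors enough to mimic or hide inhibition? Alcohols can alter peptidyl transferase activity, but the strong effects generally need roughly ten times this much or more, and translation components usually tolerate 1% DMSO. Even if ethanol occasionally replaced water as the acceptor, the peptide ester would leave and be counted. We expect a small shift at most, and putting the matching solvent in the compound-free wells will account for it.

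Could the peptide leave by another route? Spontaneous hydrolysis or tRNA drop-off would add to our rate, but stable paused complexes at pH 7.5 and 25 °C typically lose peptide far more slowly than a reaction lasting minutes. The factor-free wells measure that directly. Complexes that never react simply stay at high anisotropy, reducing the amplitude without changing the rate constant.

Once free, the peptide could stick to the well or to compound aggregates, or change brightness. A constant fraction rapidly sticking mainly moves our endpoint, provided we let the plateau float. To distort the rate, we would need slow binding on the reaction's own timescale or a large brightness change, and nothing here points to either. The blanks handle compound fluorescence, and missing the first seconds costs only amplitude.

So the fitted constant should match the true release rate constant at 200 µM compound, within ordinary experimental error, roughly 10–20%. It is the observed constant at our chosen factor concentrations, and a clear drop against the solvent-matched control can be read as inhibition.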